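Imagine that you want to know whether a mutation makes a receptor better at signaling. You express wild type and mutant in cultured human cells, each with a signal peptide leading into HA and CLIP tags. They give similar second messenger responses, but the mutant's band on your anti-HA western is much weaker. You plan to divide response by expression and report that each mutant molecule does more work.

Your whole claim hangs on that denominator. For receptors tagged this way, anti-HA can be blind to the mature, N-glycosylated population, which may be most of the protein. Unfolding it in SDS is no guarantee. A mutant that simply leaves less immature material behind would look scarce, and your division would make it look powerful.

So measure expression through the other tag, using anti-SNAP antiserum that recognizes CLIP. Put untransfected cells on that blot to expose background bands. Add cells kept in roughly 6 µM tunicamycin while they make the receptor, and watch the slow, mature band give way to a fast one. Now, in your untreated lanes, subtract background, add mature to immature, and divide by the loading control. That is your total.

Next, compare signaling at matched expression, because responses need not scale with receptor number. Check the surface pool too, using a CLIP substrate that cannot enter cells.

Does every HA antibody behave this way? We have too little evidence to say, so try both antibodies on your own lysates.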